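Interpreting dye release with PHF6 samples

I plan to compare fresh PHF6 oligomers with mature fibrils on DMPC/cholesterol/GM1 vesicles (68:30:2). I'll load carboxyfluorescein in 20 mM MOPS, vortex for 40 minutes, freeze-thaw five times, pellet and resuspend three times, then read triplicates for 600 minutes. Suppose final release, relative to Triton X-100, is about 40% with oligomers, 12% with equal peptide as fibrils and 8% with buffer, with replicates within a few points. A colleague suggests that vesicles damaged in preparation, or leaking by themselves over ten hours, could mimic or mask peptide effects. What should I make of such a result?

You should conclude that the oligomers permeabilise these vesicles much more than equal peptide as fibrils. Subtracting the buffer value leaves about 32 percentage points of release for oligomers and 4 for fibrils. The fibril effect is close to your replicate scatter, so it is small or absent.

Your buffer control already measures what your colleague describes. Those vesicles undergo the same preparation and the same ten hours, and they release only 8%. That shared background cannot create the 28-point gap between the peptide samples, and it leaves over 90% of the range available for detecting an effect. The washes also remove dye that escaped during preparation.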